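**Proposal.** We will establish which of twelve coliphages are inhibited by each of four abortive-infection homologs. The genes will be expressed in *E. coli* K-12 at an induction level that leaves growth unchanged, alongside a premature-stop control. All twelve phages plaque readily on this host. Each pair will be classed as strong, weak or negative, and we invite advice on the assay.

**Review.** Your weak and negative classes depend on detecting partial inhibition. An outcome that is easily attained conceals this, since whatever activity remains is sufficient. Yeast with faulty peroxisomal transport, for instance, can deliver cargo normally because they have carrier protein to spare.

Phages probably have progeny to spare when forming plaques, so counts alone could make each homolog's range look too narrow, however consistent the replicates.

Since plating can understate defense, please also measure liquid multiplication for all 48 pairs before classifying any. It can reveal stronger, more reproducible protection. Use matched exponential cultures, 0.001 to 0.01 phage per cell and three biological replicates. Sample near three hours, while control titers are still climbing and at least a hundred times input. Remove cells, titer on a defense-free strain, and reserve "negative" for pairs showing no protection in either assay.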